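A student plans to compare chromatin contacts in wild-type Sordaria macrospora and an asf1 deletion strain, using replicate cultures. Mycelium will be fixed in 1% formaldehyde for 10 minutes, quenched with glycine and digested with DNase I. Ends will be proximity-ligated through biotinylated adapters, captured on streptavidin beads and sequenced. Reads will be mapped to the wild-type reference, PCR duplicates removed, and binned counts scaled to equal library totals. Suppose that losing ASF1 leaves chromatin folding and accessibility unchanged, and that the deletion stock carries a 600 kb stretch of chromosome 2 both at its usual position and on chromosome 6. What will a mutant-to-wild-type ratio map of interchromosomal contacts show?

Let's follow a read from the extra copy. Physically it comes from chromosome 6, but our reference contains that sequence only on chromosome 2, so it maps there, with good confidence. Its frequent contacts with its chromosome 6 neighbours are therefore scored as interchromosomal.

Is that enough to matter? Contacts between nearby sequences on one chromosome far outnumber those between chromosomes, so we are dividing a strong signal by a sparse background. We would expect many-fold enrichment near the junctions.

We also have two copies feeding the same bins, which roughly doubles that segment's contacts with other chromosomes. Scaling to equal totals cannot remove a local excess, and PCR duplicate removal keeps these independent molecules. Replicates of the same stock will reproduce both effects.

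So we should draw a mostly flat ratio map with a bright block joining the 600 kb of chromosome 2 to chromosome 6, strongest around the insertion site and fading with distance. A fainter, roughly twofold stripe runs from that segment across the other chromosomes. Neither reflects ASF1-dependent folding. We should confirm the duplication from genomic coverage and junction reads, then mask the segment and rescale, or use a deletion strain without the rearrangement.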